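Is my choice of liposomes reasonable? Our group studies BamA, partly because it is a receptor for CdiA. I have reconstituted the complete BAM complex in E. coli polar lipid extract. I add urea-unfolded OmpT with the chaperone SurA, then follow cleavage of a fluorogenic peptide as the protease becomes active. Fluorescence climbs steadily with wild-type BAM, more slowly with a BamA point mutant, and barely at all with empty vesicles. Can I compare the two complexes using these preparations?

**Best answer:** Your cleavage signal comes from OmpT, a barrel that BAM must fold before it can cut anything. You are therefore measuring BamA's own folding activity, which polar extract supports. Keep your liposomes.

Extract becomes a problem when people borrow it to study CdiA self-cleavage. CdiA appears to dock on BamA and insert itself without using BamA's gating action, so a membrane that suits folding can leave it uncleaved. For that job you would start with DMPC (14:0 phosphatidylcholine). There is no CdiA in your reaction, and thin phosphatidylcholine bilayers would let more barrel fold without help.

Run the ordinary comparison. Match the lipid, OmpT, SurA and peptide concentrations, and check on a gel that both preparations contain similar amounts of intact complex. Subtract the empty-vesicle trace, then compare the fluorescence slopes over the same early interval, before the peptide runs low. Repeat with independent reconstitutions. If the mutant remains slower at equal BAM content, you can report that it assembles active OmpT less efficiently.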